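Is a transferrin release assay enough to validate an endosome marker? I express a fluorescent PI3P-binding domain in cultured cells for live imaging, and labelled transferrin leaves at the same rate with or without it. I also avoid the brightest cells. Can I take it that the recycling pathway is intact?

No, you need to see the recycling compartment itself. These domains compete for PI3P and, like Vps34 inhibitors, can erase the pericentriolar Rab11a cluster while transferrin departs on schedule. Avoiding bright cells offers no guarantee.

Feed labelled transferrin for 45 minutes, immunostain Rab11a and γ-tubulin, and acquire confocal stacks. Plot the juxtanuclear share of Rab11a, and transferrin's overlap with Rab11a, against marker brightness. Trust only levels that match untransfected, tag-only and non-binding mutant controls. The effect is known from fibroblasts after about two days of expression, so check your own cells and timing.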